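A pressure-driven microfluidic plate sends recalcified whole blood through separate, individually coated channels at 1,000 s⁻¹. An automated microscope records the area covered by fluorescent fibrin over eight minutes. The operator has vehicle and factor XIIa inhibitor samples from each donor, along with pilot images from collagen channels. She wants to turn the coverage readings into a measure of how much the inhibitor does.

Let V be vehicle fibrin coverage above background, and let f be the fraction lost when factor XIIa is blocked. Treated coverage is I = V(1 − f), so the observable effect is Δ = V − I = fV.

Because Δ cannot exceed V, plain collagen, which barely clots in eight minutes, gives a small effect however good the inhibitor is.

Immobilised tissue factor (TF) raises V. Treating it as a complete bypass assumes that f becomes zero, yet partial dependence on factor XIIa can persist. Part of a large signal can exceed all of a tiny one.

The primary channels should therefore carry collagen overlaid with about 500 pM TF, titrated so vehicle fibrin develops mainly in the final four minutes. Keep plain collagen channels, and calculate Δ(with TF) − Δ(without TF) per donor. Report both baselines, since a positive contrast need not mean f increased. Avoid Δ/V when V approaches zero.

The algebra cannot guarantee that f stays above zero, and experimental support is sparse and inconsistent across labs. Verify it on your plate with 40 µg/mL corn trypsin inhibitor, adjusting TF if nothing changes.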